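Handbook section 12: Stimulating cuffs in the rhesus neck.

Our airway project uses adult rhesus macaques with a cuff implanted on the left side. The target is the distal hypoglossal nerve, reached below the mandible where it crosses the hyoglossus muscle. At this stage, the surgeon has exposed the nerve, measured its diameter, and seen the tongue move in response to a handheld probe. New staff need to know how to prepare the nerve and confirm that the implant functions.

A cuff can stimulate any nerve inside it, so its effects depend on what runs beside the target. On the rhesus cervical vagus, an adjoining or fused sympathetic trunk must be separated first, sometimes by opening the epineurium. Our site on the hyoglossus is well away from that trunk, so ordinary cuff technique applies.

1. Free only enough nerve to accommodate the cuff, because extensive mobilization harms its blood supply.
2. Preserve the epineurium, because it protects the fascicles and conceals no sympathetic trunk here.
3. Select a cuff that fits the measured diameter without squeezing, because the nerve may swell after surgery.
4. Keep muscle and veins out of the cuff, because trapped tissue impairs contact.
5. Secure the lead with a slack loop, so that chewing does not tug on the nerve.
6. Check impedance against the electrode specification to detect an open or short circuit.
7. Increase brief trains from a low current until the tongue moves reproducibly. Short trains suffice because this motor response is immediate.
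8. Record the threshold as a reference for later sessions, and close.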